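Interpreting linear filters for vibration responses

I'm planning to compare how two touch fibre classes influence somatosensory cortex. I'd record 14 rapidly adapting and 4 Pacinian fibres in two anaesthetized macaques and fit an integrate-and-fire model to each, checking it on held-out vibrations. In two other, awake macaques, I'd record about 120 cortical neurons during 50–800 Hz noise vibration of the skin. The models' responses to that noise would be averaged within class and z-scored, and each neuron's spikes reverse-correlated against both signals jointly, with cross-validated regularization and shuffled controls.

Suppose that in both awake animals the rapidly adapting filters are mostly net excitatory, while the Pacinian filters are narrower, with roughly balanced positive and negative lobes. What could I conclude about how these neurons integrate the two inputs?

Reverse correlation was developed for known, roughly white inputs, and yours are simulated, correlated population signals. The first question is therefore whether they stand in well for what the cortex receives.

Four Pacinian fibres is a small sample, and fibres do differ in threshold. To change your conclusion, though, choosing other fibres would have to change the time course of the average enough to turn a net excitatory filter into a balanced one. Fibres within a class share broadly similar tuning and phase locking, and z-scoring removes overall gain differences. I would expect modest changes in filter size and detail, which you can gauge by refitting with each fibre left out. Borrowing fibres from anaesthetized animals is also reasonable, since mechanotransduction in the skin is little affected by anaesthesia and your cortical recordings are made awake.

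The method's other reliance is on whiteness. Pacinian responses have finer temporal structure, so a simple spike-triggered average could look narrow and oscillatory just because the input does. Joint regression that accounts for the inputs' auto- and cross-correlations corrects for this. Regularization could still shrink a filter's net area if the input had almost no slow variation, but spiking fibres rectify the vibration and follow its envelope, supplying slow fluctuations even from 50–800 Hz noise. Some smoothing is likely, but a wholly artificial contrast between the classes is not.

You could conclude that, under this stimulation, the neurons integrate the two inputs differently. Net excitatory rapidly adapting filters mean that sustained increases in that input raise firing rate. Narrow, balanced Pacinian filters respond to rapid changes while largely cancelling sustained input, so they mainly shape spike timing. Neurons with both filters above the shuffled level combine these influences. This is a functional description, so it does not locate the convergence or show that the negative lobes are synaptic inhibition.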